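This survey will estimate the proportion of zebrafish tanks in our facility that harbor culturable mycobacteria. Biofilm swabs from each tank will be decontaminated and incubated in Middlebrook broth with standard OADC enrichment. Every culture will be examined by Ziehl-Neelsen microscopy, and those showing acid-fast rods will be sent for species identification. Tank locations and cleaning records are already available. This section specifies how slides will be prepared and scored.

The customary preparation is to heat-fix a drop of broth and stain it, but much of such a smear washes away even when albumin is present. Colonized tanks could therefore be scored as clear. We will add UV-C after heating, which makes the medium's albumin hold cells on the glass.

**Preparation.** OADC provides roughly 0.5% bovine serum albumin, so no adhesive or centrifugation is required. We will spread 30–50 µL thinly across a 1 cm circle, let it dry completely and fix it at 65°C for 2 hours. Uncovered slides will lie smear side up in a crosslinker for a starting dose of 2.1 J/cm². Exposure in seconds equals 1,000 times that dose divided by irradiance in mW/cm², which gives 10 minutes at 3.5 mW/cm². The alternative is at least 4 hours beneath the germicidal lamp of a closed biosafety cabinet. Routine staining will follow, with slides regarded as potentially infectious.

**Calibration.** One positive culture will supply triplicate slides at each of several exposure times, each with a partner under dark paper. A hazy circle after staining suggests that the film survived, but sterile medium also produces haze. We will therefore select the shortest exposure giving abundant, well-stained bacilli in counts from coded slides. Diluted cultures will be validated separately, because UV can weaken acid-fastness and heavy growth may hide this. Direct swab smears would require their own validation.

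**Scoring.** Readers unaware of tank identity will examine 100 fields at 1,000×. They should expect a darker red background with more debris and contaminants. Because the false-positive rate is unknown, each batch will include uninoculated broth, and apparent bacilli in that control will prompt investigation and repeat slides.

**Outcome.** We will report tanks with confirmed mycobacteria divided by tanks with evaluable cultures, using only slides that received both heat and UV-C.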